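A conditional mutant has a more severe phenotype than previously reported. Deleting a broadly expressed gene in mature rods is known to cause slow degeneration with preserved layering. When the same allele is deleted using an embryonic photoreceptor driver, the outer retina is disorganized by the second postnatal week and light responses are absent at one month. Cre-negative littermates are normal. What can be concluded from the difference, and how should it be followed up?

The difference suggests that the gene is needed for photoreceptor development as well as adult rod maintenance, so the two results are compatible. You can't yet attribute it to timing alone, because changing the driver also changes which cells lose the gene.

The main alternative is broader deletion. Embryonic drivers such as Crx-Cre also target cones and often bipolar cells, and any activity in progenitors or pigment epithelium could disrupt layering. If yours is the 12-kb promoter Crx-Cre, which also recombines in pigment epithelium and brain, repeat the cross with the more restricted BAC-Crx-Cre before assigning the disorganization to photoreceptors. Restored layering would implicate the driver, though Cre timing or efficiency could also contribute. Cone involvement could help explain the absent responses. Next, the adult phenotype may have been softened by mosaic deletion or long-lived protein. Finally, Cre-negative littermates don't exclude Cre toxicity or a transgene insertion effect.

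I would first confirm the exact Cre construct and examine Cre-positive mice with no floxed allele and with one, using histology at P14 and electroretinography at one month. Normal results would largely exclude toxicity and insertion effects, but not deletion in other tissues. In parallel, map recombination with a reporter such as Ai14, including the pigment epithelium, and confirm loss of the transcript or protein on sections, since reporters can recombine more readily than your allele. Check for rd1 and rd8, and test tail DNA for germline deletion.

Then find the earliest defect. Collect four to six mice per genotype at P0, P6, P10, P14 and P28, and stain for rhodopsin, cone arrestin, ZO-1 and dying cells. Junctional breaks before cell loss would favor a structural role, whereas death first would suggest that the disorganization is secondary. Dark- and light-adapted recordings at about P16 will help show whether function ever develops. Freeze the second retina from each histology animal, because samples taken before degeneration are the most useful for mechanism.

The decisive timing experiment uses one inducible photoreceptor driver, with tamoxifen given to neonates or adults. Compare them at matched intervals after confirmed protein loss, with tamoxifen-treated controls. If that breeding is too slow, electroporate Nrl promoter-driven Cre into floxed retinas at P0. Disorganized patches, absent after the same treatment of wild types, would indicate that early loss in rods is sufficient.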